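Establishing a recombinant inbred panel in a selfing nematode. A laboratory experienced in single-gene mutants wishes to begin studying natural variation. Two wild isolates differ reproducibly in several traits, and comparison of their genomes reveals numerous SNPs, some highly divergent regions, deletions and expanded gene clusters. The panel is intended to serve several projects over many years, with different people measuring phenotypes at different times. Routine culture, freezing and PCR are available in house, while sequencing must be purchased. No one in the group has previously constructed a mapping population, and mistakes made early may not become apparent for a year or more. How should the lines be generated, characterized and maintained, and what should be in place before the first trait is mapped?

Aim for about 200 lines made by single-worm descent, each sequenced and frozen at the same generation. First inbreed each parent for several generations, freeze it, and establish PCR markers that distinguish the two.

Cross in both directions and confirm F1s by PCR, since self progeny are an easy early mistake. Single about 250 F2s, half from each direction, and transfer one hermaphrodite per line for ten generations. Pick at random, wait for slow growers and keep the previous plate as a backup, because choosing healthy worms skews the panel. Record losses, which may reveal incompatibilities. Several rounds of intercrossing before selfing improve resolution, and are worthwhile if gene identification matters more than a quick start.

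Expand each final worm once, freeze at least three vials across two locations, test a thaw and extract DNA from that same expansion. Buy roughly 1 to 2 fold coverage of the lines and 30 fold of the parents, adding parental long reads if good assemblies are lacking. Infer parental blocks from reliable single-copy SNPs. Divergent regions, deletions and expanded clusters give misleading calls, so assign their ancestry from flanking markers while retaining them as candidates. Check for duplicates, residual heterozygosity, inflated map length and distorted allele ratios. Distortion shared by neighboring markers is usually biological.

Tandem clusters can change size while their flanking markers stay the same, hiding a dosage effect from a scan. Yours may be stable, but check each line's read depth against single-copy flanks, using qPCR for candidates with too few reads. If counts depart from the parental ones, test traits directly against copy number within each genotype at any major QTL.

Give one person charge of stocks and a versioned database. Users should thaw afresh for each project, verify identity with about a dozen PCR markers, and grow worms unstarved for three or four generations before assays, since culture history can affect descendants.

Before mapping, pilot each trait on both parents and 20 to 30 lines over three separate days to estimate heritability and the replication needed. Standardize temperature, food and age, randomize lines, and include both parents and a few fixed reference lines in every batch. Finally, test an R/qtl pipeline with permutation thresholds on simulated traits, and plan to confirm peaks with near-isogenic lines or allele edits.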